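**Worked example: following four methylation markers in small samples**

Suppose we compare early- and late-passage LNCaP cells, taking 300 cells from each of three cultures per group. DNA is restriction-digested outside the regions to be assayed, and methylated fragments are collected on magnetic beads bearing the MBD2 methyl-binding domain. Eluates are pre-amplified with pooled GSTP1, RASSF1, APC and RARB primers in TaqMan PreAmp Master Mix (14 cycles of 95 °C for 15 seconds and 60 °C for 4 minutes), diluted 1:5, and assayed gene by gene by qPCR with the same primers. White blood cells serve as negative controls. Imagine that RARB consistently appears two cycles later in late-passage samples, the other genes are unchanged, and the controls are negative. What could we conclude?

A delay of two cycles corresponds to roughly fourfold less template, assuming near-doubling in each qPCR cycle. The issue is whether that difference was already present in the bead eluates and, if so, what produced it.

Multiplex pre-amplification can favour some targets over others. However, RARB is being compared with itself, using the same primers and programme, so a fixed bias cancels. To create a fourfold gap over 14 cycles, its amplification factor would have to be about 10% lower per cycle specifically in the late-passage samples. There is little reason for that when cell inputs match and the three competing targets are unchanged. Saturation is also unlikely, since roughly a thousand starting copies would yield at most some tens of millions, far below the usual plateau. Random sampling matters when only a few molecules are captured, but would give scatter or dropouts instead of a consistent shift across cultures.

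Capture also responds to the number of RARB copies available, and LNCaP is an aneuploid line that can drift with passage. Copy loss alone would require losing about three quarters of the methylated copies per cell. That is a large change, making it a less likely sole explanation, although it could contribute. A general loss of DNA or capture efficiency would have shifted the other genes too.

The supported conclusion is that late-passage cells yield roughly fourfold less methylated RARB DNA, with no detectable change at GSTP1, RASSF1 or APC. Reduced methylation of the RARB fragment is the likeliest explanation. Because MBD2 binding depends on methyl-CpG density, this could mean fewer methylated alleles or lighter methylation on each, and it need not mean that 75% of the methyl groups were lost. Assaying uncaptured DNA would check copy number, while bisulfite sequencing would show the pattern of loss.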